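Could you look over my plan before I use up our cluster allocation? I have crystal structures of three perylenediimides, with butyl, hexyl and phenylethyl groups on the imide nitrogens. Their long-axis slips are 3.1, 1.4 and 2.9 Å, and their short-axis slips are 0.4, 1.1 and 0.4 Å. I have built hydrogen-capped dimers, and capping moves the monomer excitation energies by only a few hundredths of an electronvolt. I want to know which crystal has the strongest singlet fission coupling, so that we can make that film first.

A ranking from those dimers could send you to the wrong film. Slips like those of your butyl and phenylethyl crystals can put side-chain hydrogens over the neighbour's π core, changing the coupling up to about twofold at fixed packing. Monomer energies cannot reveal this, and the change can go either way, so rescaling will not repair it.

1. Restore the chains in all three dimers and look for atoms close to the partner's core.
2. Wherever you find them, keep at least ethyl, and more if the contacting atoms lie further out. Preserve the crystal's chain orientation, slips and spacing. Methyl loses the same contacts as hydrogen, so their agreement proves nothing. If the hexyl chains are clear of the core, hydrogen will give an approximate coupling there.
3. Compute each monomer's ground, excited singlet, triplet, cation and anion states, starting with CASSCF(8,8).
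4. Using nonorthogonal configuration interaction, mix both charge-transfer configurations into the singlet excitations and, separately, into the triplet pair. Omitting them typically makes the coupling about ten times too small.
5. Evaluate V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²), where H and S are Hamiltonian and overlap elements of the mixed singlet (i) and triplet pair (f). Do both exciton combinations, because the dark one may dominate.
6. For each crystal with contacts, compare V against the full substituent at one affordable level. Lengthen the cap until they agree, then reuse that model.
7. Rank only where differences clearly exceed the remaining truncation error. For rates, compare V² exp(−ΔE/2kT), with ΔE the triplet-pair energy minus the singlet energy, including dynamic correlation.

Reserve computer time for step 6. The case for ethyl rests on limited calculations, and the contact explanation is inferred from geometry, so your own full-chain comparison is what justifies the model.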